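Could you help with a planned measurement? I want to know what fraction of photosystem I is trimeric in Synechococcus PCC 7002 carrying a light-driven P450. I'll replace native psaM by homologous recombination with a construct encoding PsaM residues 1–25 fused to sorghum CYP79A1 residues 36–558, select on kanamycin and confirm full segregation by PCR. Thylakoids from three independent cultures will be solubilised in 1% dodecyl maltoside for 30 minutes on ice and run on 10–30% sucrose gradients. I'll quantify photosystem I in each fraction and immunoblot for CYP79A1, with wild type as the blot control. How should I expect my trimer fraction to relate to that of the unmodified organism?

The detail that stands out is your choice of PsaM as the anchor. This small, single-helix subunit lies near the contact between neighbouring monomers in the cyanobacterial photosystem I trimer. PsaL forms the central trimerisation contact, but PsaM helps stabilise the assembly. You are shortening it and attaching a P450 of roughly 60 kDa, and full segregation leaves no native PsaM to fill its place.

That bears directly on what you are measuring. If the fusion is incorporated, it may disturb or crowd the interface. If it is poorly incorporated or degraded, those complexes will lack PsaM. Both possibilities push towards monomers, and weakened trimers may also come apart more readily in 1% dodecyl maltoside.

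I would therefore expect a lower trimer fraction than in the unmodified organism, although I cannot predict how much lower. Your number will describe the engineered strain after solubilisation and should not be taken as the native value. Three cultures will establish its reproducibility, while wild type used only on the blot cannot reveal the shift.

Run wild-type thylakoids through the same gradients, matching growth light, chlorophyll concentration and detergent-to-chlorophyll ratio, and quantify their photosystem I too. A psaM deletion would help distinguish loss of PsaM function from an effect of the attached enzyme, and a detergent titration would indicate how much dissociation occurs during extraction. Also check whether the CYP79A1 signal favours the monomer band.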